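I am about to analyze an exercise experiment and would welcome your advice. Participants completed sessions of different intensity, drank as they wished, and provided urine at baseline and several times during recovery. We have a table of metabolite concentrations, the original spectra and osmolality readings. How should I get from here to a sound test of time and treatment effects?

Normalize only those metabolites that are still quantifiable in your most dilute urine and whose raw concentrations move with osmolality. Dividing the whole table turns anything constant, even noise, into an apparent rise as people rehydrate. Unequal drinking then looks like a treatment effect.

Start by viewing the fits in the weakest samples and counting results under the quantification limit by session and time point. Clean baseline peaks are not enough. Omit widely affected metabolites, or limit them to comparisons where they are measurable. Retain occasional low readings with a flag, and censor nondetects instead of filling them in.

Next, regress log concentration on log osmolality. Look for a slope close to one, and set aside compounds that barely vary, recording why. Repeat this within groups, where a true exercise response is less likely to hide the relationship. There is no established threshold, so take slope uncertainty and assay precision into account.

For the survivors, model log(concentration/osmolality), and revisit any curve resembling inverted osmolality. If collections were complete and timed, also compare concentration times volume across matching intervals.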